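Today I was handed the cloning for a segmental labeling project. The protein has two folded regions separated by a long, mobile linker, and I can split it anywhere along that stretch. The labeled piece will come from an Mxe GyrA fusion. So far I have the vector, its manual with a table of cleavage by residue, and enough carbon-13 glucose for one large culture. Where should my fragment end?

I should end it at a linker glycine, with a second site as insurance. The manual steers me toward Lys, Arg or Gln, but those can hydrolyze during growth at 25–37 °C, wasting up to roughly half my labeled fragment. Gly mostly stays attached, and should still release well given 200 mM MESNA, pH 7.4, for 12 hours or more at room temperature. Others have had uneven results, so the glucose stays shelved until an unlabeled run shows little free intein on a thiol-free gel, good thioester recovery and workable ligation.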